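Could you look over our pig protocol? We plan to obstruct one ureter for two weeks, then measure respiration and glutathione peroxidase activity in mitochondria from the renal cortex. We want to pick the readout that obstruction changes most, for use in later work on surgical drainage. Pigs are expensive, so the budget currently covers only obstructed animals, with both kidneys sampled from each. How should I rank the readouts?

Make room in the budget for sham-operated pigs, because a ranking based on the gap between kidneys could discard your best readout. The draining kidney carries extra work and receives the same circulating signals. In mice, its mitochondria can be considerably impaired after two weeks, so a measure that falls on both sides may look unresponsive. An antioxidant enzyme that rises only on the draining side could meanwhile top your ranking. Mouse evidence cannot settle what pigs do, but your shams will let you check.

1. Allocate pigs to obstruction or sham surgery, with the same interval to collection.
2. Prepare sham, draining and obstructed samples together, and match their protein concentrations.
3. Measure respiration on pyruvate plus malate and on succinate plus rotenone, since one can be spared while the other falls.
4. For every readout, obtain confidence intervals for obstructed minus sham, draining minus sham, and obstructed minus draining, pairing the last within pigs.

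Choose your readout from the first contrast. Use the draining kidney as a normal reference later only where the second rules out a difference that matters.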